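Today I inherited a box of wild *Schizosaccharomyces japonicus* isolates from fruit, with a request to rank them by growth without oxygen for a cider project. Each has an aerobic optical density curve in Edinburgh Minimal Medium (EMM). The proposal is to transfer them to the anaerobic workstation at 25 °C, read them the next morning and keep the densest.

What would that morning reading tell me? Partly, it would show how far each isolate coasts on lipids made in air. A low value might also reflect the medium, and I could discard a useful strain.

The species itself manages anoxia without supplied sterols, and in EMM at 37 °C it can roughly match its aerobic pace. But experience with EMM is mixed across labs. The cause is untested, so I cannot assume that warming the workstation would guarantee growth.

Before ranking anything, I will try a reference wild type here at 25 °C:

1. I will start aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES).
2. Each will seed an anaerobic preculture in its own purged medium, grown until exponential phase finishes.
3. I will reinoculate and record lag, doubling time and plateau beside aerobic flasks. Anaerobic *S. pombe* should stall if oxygen is excluded.

Should the reference fail only in oxygen-free EMM, I have two tested fallbacks, YES and buffered, supplemented yeast nitrogen base. Every isolate will get the preculture, and I will settle close rankings by cell counts because anoxia changes cell dimensions.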